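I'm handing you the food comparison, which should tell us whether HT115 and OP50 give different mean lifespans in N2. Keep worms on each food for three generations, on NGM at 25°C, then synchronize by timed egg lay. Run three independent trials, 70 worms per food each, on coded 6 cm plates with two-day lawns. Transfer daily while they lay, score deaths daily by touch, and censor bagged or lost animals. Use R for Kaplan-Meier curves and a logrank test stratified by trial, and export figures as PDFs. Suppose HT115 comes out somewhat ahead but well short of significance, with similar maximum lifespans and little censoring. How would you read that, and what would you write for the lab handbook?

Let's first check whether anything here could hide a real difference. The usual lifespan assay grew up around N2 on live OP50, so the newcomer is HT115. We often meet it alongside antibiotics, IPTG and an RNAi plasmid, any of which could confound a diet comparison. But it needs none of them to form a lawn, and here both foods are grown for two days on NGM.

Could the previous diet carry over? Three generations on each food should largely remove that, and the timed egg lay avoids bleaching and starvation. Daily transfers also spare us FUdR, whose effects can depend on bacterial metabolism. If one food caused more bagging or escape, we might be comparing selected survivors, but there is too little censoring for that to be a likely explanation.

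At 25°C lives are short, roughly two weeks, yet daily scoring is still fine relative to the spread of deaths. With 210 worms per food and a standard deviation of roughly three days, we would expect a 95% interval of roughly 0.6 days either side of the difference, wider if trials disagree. But that is the precision of a comparison of means. Does logrank ask the same question? It works best when one food lowers mortality by a constant proportion at every age. A lead for HT115 with similar maxima could instead mean fewer early deaths, followed by convergence. Late deaths would then dilute or cancel the early signal, leaving a real gain in mean lifespan nonsignificant. Maxima rest on few worms, so this is only a hint, but we can't yet write "no difference".

Let's prespecify the early-weighted Wilcoxon test as primary, using survdiff with rho = 1 stratified by trial, and plot daily mortality to see whether an early gap recurs. If added after seeing the data, the test is post hoc and needs a fresh trial. The handbook would say: "At 25°C, mean lifespan on HT115 differed from OP50 by [D, 95% interval] days (Wilcoxon p = [P], logrank p = [Q]). Logrank alone does not show that these foods are interchangeable."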